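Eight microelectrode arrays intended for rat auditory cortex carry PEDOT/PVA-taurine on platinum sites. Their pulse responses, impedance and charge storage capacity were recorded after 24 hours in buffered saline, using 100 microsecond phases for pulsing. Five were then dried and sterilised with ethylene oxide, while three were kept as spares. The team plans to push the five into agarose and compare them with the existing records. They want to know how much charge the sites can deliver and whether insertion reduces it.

Drying and sterilisation lie between the existing records and the insertion test. That processing is expected to lower the charge injection limit (CIL), and the planned comparison would assign the loss to insertion.

Consider how the number arises. A current I flowing for a phase width t delivers charge I × t. The recorded voltage contains an immediate resistive step, called the access voltage, followed by polarisation of the electrode. Polarisation is therefore the voltage ending the cathodic phase minus that step. Raise charge-balanced biphasic pulses until it reaches −0.6 V against Ag/AgCl. For geometric area A, that current gives CIL = I × t / A.

Storage capacity comes from a slow sweep, which reaches charge that a brief pulse cannot. It can therefore look preserved while CIL falls.

Now call the fresh limit F, the sterilised limit S and the post-insertion limit P. Then P/F = (S/F) × (P/S). Only P/S describes insertion, and finding it requires S. Because there is no established value for S/F, S must be measured.

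1. Aerate the five arrays, rehydrate them fully and repeat all three measurements under the original conditions.
2. Average the sites within each array and calculate S/F. Set pre-implant values and tolerances from S.
3. Dry, rehydrate and remeasure the three spares. Evidence for the drop is slim and its cause is unresolved, so these show what drying alone contributes.
4. Insert the test arrays dry into 0.6% agarose at 2–6 mm/s. Measure in place once rehydrated and again after removal, comparing with S. Expect little additional change.
5. Inspect the coatings, since detachment can accompany good readings. Agarose may also miss failures that occur in the brain.

Finally, S describes behaviour in saline, so verify polarisation in tissue at the intended pulse width.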